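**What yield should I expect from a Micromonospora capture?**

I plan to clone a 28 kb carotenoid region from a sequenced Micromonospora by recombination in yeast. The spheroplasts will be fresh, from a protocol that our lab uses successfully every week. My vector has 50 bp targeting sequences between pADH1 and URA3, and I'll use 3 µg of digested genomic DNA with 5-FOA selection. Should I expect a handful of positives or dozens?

**Best answer**

Most people would question the spheroplasts, but yours come from a proven routine. I'd look at how your background control limits the sequences that find the target. When suppressing wrong products also handicaps the right reaction, you can end up with neither.

Your targeting sequences must fit a space of roughly 130 bp. With Streptomyces DNA, hooks that short sometimes give no clones at all, probably through weak recombination. I suspect the same risk in another GC-rich actinomycete, so allow for zero, and don't take it to mean that your region is unclonable.

The size restriction applies only between promoter and gene. You can put 1 kb boundary arms on either side of the entire pADH1-URA3 cassette and still use 5-FOA. Keep them in genomic order and orientation, inside your restriction fragment, and cut at a unique site between promoter and URA3. They work despite being set back from the cut ends. Transform this alongside your present vector with the same DNA, and compare the numbers of clones that pass PCR for both ends and the middle.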